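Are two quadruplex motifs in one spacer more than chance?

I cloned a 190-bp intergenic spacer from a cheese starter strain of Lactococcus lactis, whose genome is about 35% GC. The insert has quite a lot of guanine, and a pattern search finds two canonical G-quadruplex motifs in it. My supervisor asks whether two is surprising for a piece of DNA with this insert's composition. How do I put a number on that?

Most people would shuffle the whole sequence while preserving dinucleotides, and here that is right. Shuffling exaggerates enrichment when it mixes G-rich patches into long stretches of G-poor DNA, which is why whole genomes need randomizing within 1-kb windows. Your entire sequence is only 190 bp, so its guanines already stay in their neighborhood.

Make 1,000 shuffles of the insert and scan both strands exactly as before. If k of them contain at least two motifs, p = (k + 1)/1,001. Report that with your count and the shuffled mean.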